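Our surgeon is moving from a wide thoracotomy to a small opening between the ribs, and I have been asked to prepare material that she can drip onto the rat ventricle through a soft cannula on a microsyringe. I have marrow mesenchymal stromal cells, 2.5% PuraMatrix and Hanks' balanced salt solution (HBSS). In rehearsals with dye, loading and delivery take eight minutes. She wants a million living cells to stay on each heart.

The cannula changes the access, but the peptide probably still needs to finish assembling on the heart. So I won't neutralize it, however acidic it reads. NaOH makes compact clumps and increases cell death. Sonicating those clumps before adding cells would rescue viability, but that material leaves a beating heart within an hour, even if it clings to glass. These cells tolerate the unadjusted mixture, at pH 4–5, for an hour.

What I must control is final peptide, at 0.8–1.0%. Less holds poorly, and 1.2% harms cells. I'll combine 26 µL of sonicated stock with 14 µL of 29% sucrose. Once she can see the ventricle, I'll gently mix in a million cells in 40 µL HBSS and load the syringe for dropwise delivery. Salt starts gelation gradually, leaving at least twenty minutes for pipetting, though I need to check flow through this cannula.

I'll compare dead-cell staining of extruded material with saline controls at 10 and 60 minutes, then look for labeled cells on a heart an hour after chest closure.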